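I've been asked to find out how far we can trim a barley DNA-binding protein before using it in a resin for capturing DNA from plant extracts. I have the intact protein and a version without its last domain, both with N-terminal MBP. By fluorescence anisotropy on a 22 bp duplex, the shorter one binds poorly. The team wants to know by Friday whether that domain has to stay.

I can't assume MBP affects both equally. It could cover a second DNA contact that only matters once the last domain is gone. I'll cleave it from both proteins, purify away MBP, protease and uncut fusion, and titrate tagged and untagged pairs against 20, 40 and 60 bp DNA. At each length I'll compare KD(trimmed)/KD(intact) between pairs, trusting the untagged pair if they disagree. Length matters because a short duplex can conceal a real contribution. I'll call the domain indispensable only if the trimmed protein fails to bind throughout.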